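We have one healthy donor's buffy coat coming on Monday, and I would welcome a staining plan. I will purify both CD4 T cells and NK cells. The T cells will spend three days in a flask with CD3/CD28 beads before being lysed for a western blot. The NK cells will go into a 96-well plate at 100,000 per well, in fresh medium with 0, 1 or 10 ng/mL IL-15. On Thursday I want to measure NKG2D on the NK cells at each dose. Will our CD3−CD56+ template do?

Yes, use your template. It fails when NK cells are cultured in contact with activated CD4 T cells, where a fraction acquire CD3 and many become dimly CD4-positive. Your T cells go from their own flask into lysis buffer, and your NK cells grow alone in fresh medium, so the conventional gate is valid.

On Thursday, harvest each well, wash in PBS and apply a viability dye. Wash again, then stain for CD3, CD56, CD16 and NKG2D for 30 minutes at 4 °C in the dark. Wash and acquire all three doses with the same instrument settings, using your normal compensation controls.

Gate on lymphocytes, then singlets, then live cells, and finally CD3−CD56+ cells. The CD3 exclusion will remove any T cells carried over from purification. Take the median NKG2D fluorescence from that gate for each well, and average the replicates.

Plot those values against IL-15 concentration, with the zero-dose wells as your baseline, and run the CD3−CD56+ template unchanged for the whole plate.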